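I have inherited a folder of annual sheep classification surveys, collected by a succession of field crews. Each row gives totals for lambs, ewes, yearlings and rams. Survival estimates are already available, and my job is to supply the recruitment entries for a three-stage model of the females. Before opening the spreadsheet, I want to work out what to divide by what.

Every row began with somebody judging age from horns and body size. A yearling, male or female, easily passes for a ewe, and each crew will have made that mistake at its own unknown rate. Lambs per recorded ewe will therefore move with observer skill, even where the yearling column is filled in.

What I can trust is the combined total. I will take R as lambs divided by ewes plus every yearling, whether sexed or not.

That ratio is now spread over nonbreeders, so multiplying it by adults alone would lose lambs. My model must rebuild the same total. It contains adult females A and yearling females Y, and a second Y can represent the yearling males. Female lambs are then 0.5 × R × (A + 2Y), with everything taken at one census. This is bookkeeping, and it credits no yearling with a birth.

Does it balance? Suppose there are 140 adults, 20 yearlings per sex and 63 lambs. R is 0.35, and 0.35 × 180 restores 63 before halving, whereas adults alone give 49. I will keep the 2 unless independent data show that surveys meet the yearling sexes unequally.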